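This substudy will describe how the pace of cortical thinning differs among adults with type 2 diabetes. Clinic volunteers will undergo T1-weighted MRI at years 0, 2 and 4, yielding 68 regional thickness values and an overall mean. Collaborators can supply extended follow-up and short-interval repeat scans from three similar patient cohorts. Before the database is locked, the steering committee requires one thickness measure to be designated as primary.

Each observed slope combines a patient's real thinning with errors from every visit. Both are partly shared across regions, so averaging removes some of each. In healthy adults the proportions are similar, making mean thickness about as reliable as a typical region, or slightly more so. Patients may differ, so designation will follow this calculation.

After longitudinal processing, we will select patients with four or more scans covering over four years, regress out nonlinear age, sex and scanner effects, and fit slopes in percent per year. Their variance defines S. Half the variance of percentage differences between scans days to weeks apart defines E. Each measure's reliability is S/(S + E/8), where 8 is the summed squared deviation of our visit times from their mean.

One cohort's ranking is a poor guide to another's, so we will try every pairing of sources for S and E, preferring a measure that performs consistently. We will report its absolute reliability and check E/8 against our participants' squared slope standard errors.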